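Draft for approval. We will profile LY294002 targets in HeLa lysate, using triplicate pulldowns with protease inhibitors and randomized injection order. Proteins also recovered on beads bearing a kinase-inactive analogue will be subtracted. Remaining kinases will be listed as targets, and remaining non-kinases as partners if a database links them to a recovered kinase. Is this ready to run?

Comments. Instrument drift is a common objection, but the randomized injections cover it. Both of your filters, however, assume that the compound binds only the class it was designed for. When a molecule also fits a second kind of pocket, a control inactivated against the first may still fit the second, and database links can explain away whatever survives.

The second pocket here is the bromodomain. BRD2, BRD3 and BRD4 could be subtracted as background, or BRD4 credited to CDK9, and you would lose major targets.

These three are enriched together by VI16743 and other dissimilar kinase ligands, probably directly. For LY294002, competition and mutagenesis support direct binding, with affinity only a few times weaker than for PI3K. Make these changes before running.

1. Define background with ligand-free beads, and drop the analogue subtraction.
2. Label enriched BRD2, BRD3 and BRD4 as putative direct binders, whether or not CDK9 appears or the ligand seems to mimic acetyl-lysine.
3. Add separate titrations of free LY294002, a BET inhibitor that binds both bromodomains, and MgATP.
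4. Accept direct binding in your lysate if the BET inhibitor displaces them while they stay bound as MgATP removes kinases.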